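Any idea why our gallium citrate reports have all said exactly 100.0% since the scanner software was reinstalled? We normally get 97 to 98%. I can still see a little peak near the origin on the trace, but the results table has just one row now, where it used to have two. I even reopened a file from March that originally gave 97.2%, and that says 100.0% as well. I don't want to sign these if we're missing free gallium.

The reinstall has almost certainly reset your integration settings, so the origin peak is no longer counted and the only remaining peak is 100% by definition. The March file shows it's the processing, because the same data now give a different answer. Your product is probably still at 97 to 98%, but you're right to hold off signing.

Open a copy of that file and check these in order:

- The minimum peak area, height or slope threshold may have returned to its default. A 5% area cutoff, for example, would discard your 2 to 3% peak. Lower it to well below your impurity limit, around 0.1 to 0.5% if noise allows.
- Your method with two fixed regions may have been replaced by automatic peak finding. Restore it from a backup, or redraw the origin and product regions from your SOP or an old report. Fixed regions are the better choice here because they count the origin however small the peak is.
- The evaluation range may now start above the origin, or a background region may overlap it. Include the whole strip and put the background region somewhere clear of both peaks.

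You've fixed it when the March file shows two rows and about 97.2% again. Confirm with two or three other old files, ideally including a poor batch. If you can't get there, export the trace and calculate background-corrected product counts as a percentage of the total while the vendor helps restore the method. For new batches, you can cut the strip between the peaks and count both pieces.

Then reprocess every run since the reinstall, keeping the original reports and recording the reason for the correction. Tell whoever is responsible for QA, straight away if any batch was released on those figures or now fails. Finally, save the method somewhere off that computer and keep the March file as a check after any software change.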